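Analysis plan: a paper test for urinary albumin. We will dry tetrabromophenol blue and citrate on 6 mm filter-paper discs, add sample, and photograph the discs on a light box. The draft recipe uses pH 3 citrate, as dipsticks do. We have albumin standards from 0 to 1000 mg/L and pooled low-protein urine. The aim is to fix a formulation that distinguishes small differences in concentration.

Development will start at pH 4. The dipstick pH keeps blanks yellow, but on paper it can make the calibration two to three times shallower, possibly because the wet spot's pH differs from the stock's.

We will dry 250 mM citrate and 5 mM dye in separate applications. Triplicate saline calibrations at pH 3, 4 and 5 will be run in one session, with the red channel read at 15 minutes. Selection will rest on slope, linear range and detection limit (3.3 × the intercept's standard deviation ÷ slope magnitude). Blank colour alone will not exclude a condition.

Next we will compare 100, 250 and 500 mM citrate in both saline and urine. Excess buffer flattens the response, while too little lets urine override it and read falsely high. If that happens, we will try 500 mM at pH 4, or return to pH 3, and confirm accuracy with spiked urine.

The expected gain rests on limited evidence with bovine albumin, so our own slopes will decide the recipe.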